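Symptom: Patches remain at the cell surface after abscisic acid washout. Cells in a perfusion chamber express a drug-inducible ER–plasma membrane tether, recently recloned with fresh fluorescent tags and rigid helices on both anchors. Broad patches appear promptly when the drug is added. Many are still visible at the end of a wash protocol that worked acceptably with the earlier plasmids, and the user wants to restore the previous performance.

The usual response is to wash harder, assuming that an unchanged dimerizer must release on an unchanged schedule. Look at the added helices first. Longer rigid spacers make contacts assemble faster, spread wider, disperse more slowly and level off higher. This applies to chemical as well as optical tethers, even though local concentration arguments suggest that longer tethers should let go sooner.

Run the old and new constructs at equal dose, wash and expression, since overexpression also enlarges patches. Segment the plasma membrane partner and follow contact area fraction for hours, because even a spacerless tether has a washout half-time of roughly an hour. Fit A(t) = P + (A_peak − P)exp(−k_off·t) without fixing P. Compare the half-time, ln2/k_off, and the fraction remaining, (P − A₀)/(A_peak − A₀), where A₀ is the pre-drug value.

If both are greater with the helices, shorten them, then check that proteins of interest still enter the narrower gap. Lingering patches are not necessarily permanent. Extend the recording, and confirm baseline before dosing again.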